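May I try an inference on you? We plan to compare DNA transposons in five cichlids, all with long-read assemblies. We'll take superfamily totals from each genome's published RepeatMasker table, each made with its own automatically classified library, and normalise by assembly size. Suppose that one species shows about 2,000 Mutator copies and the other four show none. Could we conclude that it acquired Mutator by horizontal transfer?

You would be comparing totals whose categories were assigned upstream, by a different reference in each case. Under those conditions, a disagreement over one name can pass for a large difference in nature, because all the items attached to that name change columns together.

Your 2,000 copies might trace to a single consensus called Mutator in one library, while the same repeat goes by another name in the other four. You would then be reporting an invasion that never took place. Horizontal transfer does produce patchy distributions, and I don't know that any cichlid library is wrong. However, automatic classifiers can inherit database labels, and Repbase's Mutator labels in zebrafish are unsupported by transposase sequence.

Before interpreting the count, find out whether the families behind it encode a Mutator catalytic domain. Obtain their consensuses, translate them in six frames, and set them against trusted Mutator, hAT and P transposases, leaving out the doubtful database entries. Look for the DDE residues and their conserved surroundings in a curated alignment, and place borderline, alignable cases in a maximum-likelihood tree. Then search all five assemblies by tBLASTn, using one transposase per known clade, and validate those hits too.

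A validated family confined to one species would make transfer worth pursuing. If no family validates, report "none confirmed" for all five and move the 2,000 to a footnote.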